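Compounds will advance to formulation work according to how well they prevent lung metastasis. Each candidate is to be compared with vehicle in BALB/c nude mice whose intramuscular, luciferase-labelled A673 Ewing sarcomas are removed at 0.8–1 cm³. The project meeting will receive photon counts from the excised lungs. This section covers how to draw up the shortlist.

1. Obtain hematoxylin and eosin sections from all lungs, dark ones included. In this model, microscopic metastases affect roughly half of untreated mice yet escape imaging, so photon counts could make a useful compound look no better than vehicle.
2. Compare slides with images in about ten untreated mice before screening widely. Agreement between the two differs by laboratory, and you need to know ours.
3. Shortlist compounds by how far they lower the fraction of mice with tumor on sections, since that count includes disease the camera misses.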